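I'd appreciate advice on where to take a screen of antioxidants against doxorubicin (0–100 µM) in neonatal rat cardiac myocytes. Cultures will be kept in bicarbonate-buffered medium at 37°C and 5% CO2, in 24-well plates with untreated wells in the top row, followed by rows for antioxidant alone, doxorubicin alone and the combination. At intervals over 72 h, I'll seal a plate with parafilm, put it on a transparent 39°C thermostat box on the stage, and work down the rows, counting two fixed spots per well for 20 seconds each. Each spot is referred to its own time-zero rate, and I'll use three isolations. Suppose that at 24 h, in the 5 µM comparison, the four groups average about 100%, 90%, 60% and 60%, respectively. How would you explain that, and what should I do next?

Doxorubicin has slowed beating by about 40%, and this antioxidant gives no evident protection at that dose. Next, try a range of antioxidant concentrations and a pretreatment against roughly 1–5 µM doxorubicin, add a viability readout such as LDH release, and move to other candidates if nothing shifts.

The antioxidant alone may slow beating slightly. If the two effects were independent, the combination would give about 54%, and 60% is too close to that to claim rescue from three isolations.

A full plate takes at least 16 minutes to count, so cooling or CO2 loss could in principle affect the lower rows more. However, the plate is warmed and sealed, and each spot is divided by its own baseline, read in the same order after a similar delay. Any repeatable drift therefore largely cancels. What remains is unlikely to produce a 30-point step between adjacent rows, or to hide a substantial rescue in a row counted only about four minutes later.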